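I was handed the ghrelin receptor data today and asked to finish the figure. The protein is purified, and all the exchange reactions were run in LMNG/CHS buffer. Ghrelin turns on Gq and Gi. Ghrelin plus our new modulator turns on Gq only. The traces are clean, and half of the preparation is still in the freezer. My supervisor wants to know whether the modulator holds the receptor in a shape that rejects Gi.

That Gq signal tempts me to say yes, but every trace comes from micelles, which can cost a receptor one coupling under just one ligand condition. Evidence on how often this happens is thin, so I need my own check. I'll put the remaining protein into bicelles and rerun both G proteins with nothing, ghrelin, modulator and both, judging each against the bicelle baseline. If Gi comes back, its loss depended on the environment. If it stays off, I'll confirm in cells. Meanwhile, my legend will name LMNG/CHS and say that lipid testing is pending.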